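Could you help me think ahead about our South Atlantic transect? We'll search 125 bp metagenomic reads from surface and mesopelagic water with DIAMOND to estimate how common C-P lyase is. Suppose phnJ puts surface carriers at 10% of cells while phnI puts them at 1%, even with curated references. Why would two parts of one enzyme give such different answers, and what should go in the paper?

A gap of that size is normal for this kind of search across much of the surface ocean, and its cause is unsettled. Short pieces of proteins with other jobs may be passing as PhnJ. Alternatively, real phnI reads may go unrecognized because the references lack their relatives. The first would make your 10% too high and the second would make your 1% too low, so neither figure is a safe default.

The pattern itself is clear. In pooled global samples, phnJ reads mostly match Actinomycetia, phnI reads match Alphaproteobacteria, and phnM reads match both. Going down into the mesopelagic, phnI declines while the other two increase modestly. Here is how I would proceed.

1. Bring in phnM as a third required subunit. Use residue-curated references, with identity thresholds of 60% for phnJ, 55% for phnM and 50% for phnI.
2. Divide each gene's hits by its length and by its mean copy number in carrier genomes. Divide that result by the average hits per unit length of recA, atpD, tufA, gyrB and hsp70.
3. Set the three side by side for the same samples, comparing abundance, best-hit taxonomy and change with depth. This step matters most, because it determines what you can claim.
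4. If one lineage supplies the surplus, search about 100 of those reads against a general protein database. Check whether that lineage's genomes have the partner genes, and whether your references include them.
5. Drop any hits shown to be false, or add references found to be missing, and count again. This is the first repair to try, though it may leave the gap in place.

In the paper, give a pathway prevalence or trend wherever all three genes back it. If 10% and 1% persist, print both alongside the phnM value and state that surface prevalence is unresolved.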